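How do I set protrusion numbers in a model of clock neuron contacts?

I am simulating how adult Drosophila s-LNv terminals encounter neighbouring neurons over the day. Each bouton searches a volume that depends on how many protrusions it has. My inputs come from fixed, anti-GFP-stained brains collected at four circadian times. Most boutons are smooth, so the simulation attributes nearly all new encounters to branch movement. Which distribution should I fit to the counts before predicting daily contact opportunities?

Living s-LNv boutons carry many slender filopodia that do not survive fixation, even where the arbor's outline is well preserved. Your inputs probably omit much of the searching apparatus, which would push the model to credit branches. No choice of distribution repairs that. You need counts from unfixed brains, obtained as follows.

1. Use one reporter, copy number and temperature throughout. Membrane-targeted reporters show fine processes well, but they may influence remodelling, as may temperature.
2. Stagger collection across days or offset incubators, alternating groups and keeping each circadian window narrow.
3. Dissect a single brain in physiological saline, avoiding traction on its dorsal side. Leave out fixative, detergent and mountant.
4. Attach it to poly-lysine-coated glass under saline, posterior side facing the lens, with spacers beneath any coverslip.
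5. Record native fluorescence at once, using a high-aperture water-immersion lens, rapid stacks and little laser power. Log the time since dissection. About 15 minutes is a reasonable initial deadline, but set your own by imaging pilot brains repeatedly until beading, swelling or lasting count changes appear.
6. Score branches, boutons and filopodia separately, blind or by software. Calculate filopodia per bouton and per terminal, and verify that neither follows delay or reporter brightness.
7. Confirm any important arbor shape change with a cytosolic reporter, which may show the filopodia themselves poorly.

You can then sample directly from the observed counts at each time, resampling whole brains to estimate uncertainty.

Your fixed stacks can still supply gross arbor spread. Do not multiply their protrusion counts by one correction factor, because losses may vary between times. To assess a fixative, image the same terminals before and after it in every group and calculate retention = fixed count / live count.

The evidence for this loss comes from s-LNvs and does not cover every fixative or their partner neurons. Explants may also differ from intact flies, so state that among the model's assumptions.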